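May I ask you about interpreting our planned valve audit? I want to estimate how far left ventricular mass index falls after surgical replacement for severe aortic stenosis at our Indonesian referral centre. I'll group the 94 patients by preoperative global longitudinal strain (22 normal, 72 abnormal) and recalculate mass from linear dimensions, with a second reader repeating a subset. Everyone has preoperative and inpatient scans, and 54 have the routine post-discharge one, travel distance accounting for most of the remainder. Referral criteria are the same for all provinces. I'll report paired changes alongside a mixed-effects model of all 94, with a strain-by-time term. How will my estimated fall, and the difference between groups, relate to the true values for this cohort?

The first thing I would weigh is the 40 missing post-discharge scans. They would bias your model if those patients regressed differently from attenders with similar strain and earlier measurements. Distance could do that if remote patients were referred only when sicker, but common referral criteria remove the main reason to expect it. As a rough guide, absentees would have to differ by 12 g/m² to shift the overall fall by 5 g/m². That seems unlikely for mostly logistical losses, though you should check the few other absences for deaths or illness.

The linear mass formula deserves a thought too. It assumes a regularly shaped ventricle whose basal walls represent the rest. The concentric hypertrophy of aortic stenosis generally fits well enough, although a septal bulge can inflate mass. Pairing removes a stable offset but not a proportional error, so a 10% overestimate would turn a fall of 30 into 33 g/m². Postoperative loading changes and poor windows mainly affect the inpatient scan, so treat time as categorical and avoid reading that early change as muscle loss.

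Regression to the mean should be minor, because you group by strain and do not select on measured mass. If the abnormal group starts heavier and loses more, that can be a real difference, though not necessarily one independent of baseline mass.

I would therefore expect both estimates to be approximately unbiased for this cohort's echocardiographic mass change at the follow-up interval observed, with the paired and mixed-model results close together. The group difference will be much less precise than the overall fall. With about 13 normal-strain and 41 abnormal-strain patients returning, and an assumed standard deviation of change of 30 g/m², rough 95% intervals would be ±8 g/m² overall and ±19 g/m² for the difference. A nonsignificant interaction would therefore not establish equal regression.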